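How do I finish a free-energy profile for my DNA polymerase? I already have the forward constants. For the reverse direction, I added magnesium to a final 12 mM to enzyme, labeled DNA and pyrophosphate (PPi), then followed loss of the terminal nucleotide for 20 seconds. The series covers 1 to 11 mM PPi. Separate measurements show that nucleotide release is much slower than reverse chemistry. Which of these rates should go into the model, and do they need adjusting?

A hasty profile would have distorted reverse barriers, from discarding everything above the roughly 5 mM Mg-PPi solubility limit or correcting for chelated magnesium. You added magnesium last, and precipitation takes about 30 seconds, so your whole series is probably usable. Fit the unadjusted rates to k = kmax[PPi]/(Kd,app + [PPi]). If they follow it, carry every time course into a global fit that includes translocation. Don't scale by calculated metal occupancy, because slow release masks moderately slower chemistry. This behavior is documented for only one polymerase, so time the clouding in your own buffer.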